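An hour-old droplet of condensed protein may vanish when arginine is added, while a day-old droplet persists. The molecules possibly settle into more stubborn arrangements as they stand, so purifiers add arginine early. More generally, the last pipetting step need not be the last change in a sample.

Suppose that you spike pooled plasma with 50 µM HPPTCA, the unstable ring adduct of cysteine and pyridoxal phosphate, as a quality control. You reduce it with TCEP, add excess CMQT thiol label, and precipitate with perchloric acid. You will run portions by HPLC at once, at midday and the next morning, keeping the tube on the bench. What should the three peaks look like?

Like the droplets, this mixture remains free to change, with later forms replacing earlier ones. The resemblance ends there, because the later form here is the stable derivative that you want. Leftover CMQT captures HPPTCA gradually after acidification, probably as the ring opens. Expect little or no peak at first, more at midday and the full height next morning, with cysteine nearly constant. Trusting the first injection would make a good preparation look like failed recovery. The rise takes about five hours, so proceed as follows.

1. Add 10 µL of 3 M perchloric acid per 50 µL of plasma.
2. Leave controls, samples and calibrators for five hours at room temperature, without neutralizing them or removing CMQT.
3. Centrifuge, and inject within the next two days.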